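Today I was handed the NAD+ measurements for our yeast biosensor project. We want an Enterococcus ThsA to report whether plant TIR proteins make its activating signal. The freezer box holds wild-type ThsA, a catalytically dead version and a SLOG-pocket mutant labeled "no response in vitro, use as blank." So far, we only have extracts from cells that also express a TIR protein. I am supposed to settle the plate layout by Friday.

I can't trust that blank yet. The SLOG domain seems to double as a brake, and pocket mutations can make Bacillus cereus ThsA autoactive in leaves. That evidence covers one protein in one host, so yeast needs its own test.

I'll express all three versions without a TIR protein, include empty vector, and compare NAD+ at similar protein levels. If the pocket mutant depletes more than wild type, it is autoactive. I'll call it signal-blind only if its basal activity isn't raised and a working producer adds nothing. The dead enzyme will be my blank.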